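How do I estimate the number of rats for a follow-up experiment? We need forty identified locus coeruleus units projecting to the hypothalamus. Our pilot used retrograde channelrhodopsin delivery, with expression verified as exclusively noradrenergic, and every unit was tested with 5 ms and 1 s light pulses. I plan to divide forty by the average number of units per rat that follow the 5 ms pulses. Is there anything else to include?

Recount your yield first. Include every well-isolated unit that consistently fires more during 1 s illumination than during the previous second, with matching waveforms, however late it starts. Divide forty by that yield per rat.

Slow responses mainly indicate small photocurrents, and these cells seem to inhibit their neighbours, so secondhand excitation is unlikely. Your rule could discard a third to a half of responders, requiring up to twice the animals. That estimate is tentative and experience varies among labs, so compare both counts in your pilot and collision test some slow responders early on.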